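An encouraging appearance overstates success whenever the outcome has further requirements that can fail unseen.

In Hydra, gadolinium multiplies the cups with which cells swallow fluid, yet dye-filled vesicles do not detectably increase. The cups may stall, or the dye may go undetected, but counting cups overpredicts the measured yield.

In Arabidopsis repair mutants, chromosomes can look whole at the first meiotic division and fragment at the second, probably because sister chromatids had held the pieces together. In both cases, the convenient observation misses a later test.

**Exercise**

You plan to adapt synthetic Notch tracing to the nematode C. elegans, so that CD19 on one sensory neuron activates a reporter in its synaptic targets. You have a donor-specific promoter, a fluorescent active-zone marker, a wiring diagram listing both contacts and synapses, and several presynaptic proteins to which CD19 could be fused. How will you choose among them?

**Solution**

Ranking fusions by marker overlap would let position answer for function, and so would tend to overrate them. Overlap is the cup or the intact-looking chromosome, and selective labelling is the outcome. Waiting for a later stage won't help here, because the danger is extra partners. You need cells that should stay dark.

In flies, neurexin fusions can label non-partners despite presynaptic enrichment, probably through nonsynaptic contacts. Results vary across laboratories, and in worms this is only a suspicion. Begin with synaptobrevin and syndecan fusions, which can be selective in flies. Express the receptor in known partners and in neighbours that touch the donor without synapsing, and confirm its presence by staining. Choose a fusion that labels the partners while leaving those neighbours at the background of ligand-free worms.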